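Deleting map2 makes rodent malaria parasites male-sterile, which is convenient for arranging crosses. After fertilization, the deletion is supposed to be harmless. Yet the DNA barcode marking that line becomes underrepresented in mosquitoes, possibly because later development suffers too.

Now take an enzyme that loads isoleucine onto transfer RNA. Mutate its proofreading site, and loading can slow severalfold, although it happens far away. Nobody knows why. In both cases, the damage appears to extend beyond its intended target.

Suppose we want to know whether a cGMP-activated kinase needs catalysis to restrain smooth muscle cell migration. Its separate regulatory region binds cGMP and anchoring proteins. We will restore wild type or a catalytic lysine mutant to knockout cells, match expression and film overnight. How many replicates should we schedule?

Before counting dishes, notice that our lysine mutant, like the sterile parasite and the proofreading mutant, is trusted to have exactly one defect. If anchoring also suffers, we could blame missing phosphorylation for a binding failure, and every replicate would repeat the error.

For this kinase, that is only a suspicion. But a well-expressed catalytic-dead mutant can fail where a differently inactivated one rescues fully: RNase L R667A fails to restrain migration, whereas activator-binding mutant Y312A succeeds. So budget for constructs first. Add a single substitution at a cGMP contact, and a fragment keeping the regulatory region whole. Measure their activity, match expression, and then replicate the entire panel, looking for any verified inactive variant that rescues.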